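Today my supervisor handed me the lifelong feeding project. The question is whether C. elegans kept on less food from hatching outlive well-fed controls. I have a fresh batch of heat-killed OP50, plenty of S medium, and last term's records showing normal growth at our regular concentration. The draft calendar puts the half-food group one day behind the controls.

I cannot trust that one-day allowance. Live food forgives large dilutions, but halving heat-killed food can stop larvae in dauer, and last term's growth tells me nothing about the margin. Normally I would restrict only adults, but our question starts at hatching. Since the threshold is barely documented, I will test this batch at 200, 100, 75, 50 and 25 percent, counting adults daily for a week. I will schedule only rations where nearly all mature. If no reduced ration passes, I will propose raising the baseline or restricting after adulthood.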